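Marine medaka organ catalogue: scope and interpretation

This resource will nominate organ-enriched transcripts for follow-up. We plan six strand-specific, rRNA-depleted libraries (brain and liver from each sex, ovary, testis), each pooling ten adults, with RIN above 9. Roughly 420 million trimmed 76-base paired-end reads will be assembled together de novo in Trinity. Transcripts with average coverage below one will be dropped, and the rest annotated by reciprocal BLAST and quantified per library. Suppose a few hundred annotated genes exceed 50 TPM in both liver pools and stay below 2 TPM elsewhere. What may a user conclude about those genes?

De novo assembly of 76-base reads will miss or fragment some transcripts, particularly rare ones. However, all six libraries are quantified against one combined assembly, so a missing gene is missing for every organ. That shortens the catalogue without making a recovered gene look liver-enriched. Roughly 70 million reads per library is ample for transcripts above 50 TPM, and reads from any organ expressing the same sequence can map to it. The cancellation is imperfect where organs use different isoforms, but summing isoforms to gene level largely handles this.

TPM also depends on what else each library contains, and that does not cancel between organs. Residual rRNA and abundant noncoding RNAs may differ, while liver devotes much of its output to plasma proteins and, in females, yolk precursors. Yet the thresholds impose a gap of more than 25-fold. To create that gap through dilution alone, extra RNA would have to take up about 96% of the TPM total in all four other libraries. Shifts of a few-fold are more plausible, and dominant liver transcripts would tend to depress other liver values, making the selection conservative.

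Pooling could also let one unusual fish supply a transcript. A single animal would need roughly 500 TPM to lift its pool above the threshold, and this would have to occur in both sexes. That is conceivable for an occasional inducible gene but unlikely to explain hundreds.

A user may therefore treat these genes as strong candidates for liver enrichment in adults of both sexes, relative to brain, ovary and testis under the sampled conditions. The list suits its stated purpose of guiding follow-up. It is not exhaustive, its TPM ratios are approximate measures of relative abundance, and it does not establish absence from unsampled organs such as intestine or kidney.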